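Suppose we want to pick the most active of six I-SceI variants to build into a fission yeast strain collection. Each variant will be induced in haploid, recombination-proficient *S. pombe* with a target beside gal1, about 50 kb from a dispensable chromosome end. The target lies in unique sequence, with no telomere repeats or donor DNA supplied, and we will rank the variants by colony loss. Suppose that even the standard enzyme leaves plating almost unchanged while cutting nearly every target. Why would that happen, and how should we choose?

Start with what a colony count measures. If a fraction c of cells is cut, and a fraction r of those recovers, then relative survival is S = (1 − c) + cr. So the colony loss is 1 − S = c(1 − r).

Ranking by colony loss needs r to be well below one. Beside gal1, nearly every cut cell survives, so r approaches one and the loss approaches zero whatever c is. The best variant looks like a dead one.

The survivors lose about 20 kb inward from the cut and join a DUF999 repeat there to another copy. That recombination is the likely reason for their survival, whether it supplies a new end or keeps the old one by annealing flanking repeats.

To recover c, make r small. Move the target to the lys1 5′ UTR, 10 kb from the chromosome I centromere, where cutting greatly reduces survival, although about a quarter of cells can still form colonies. Divide induced by uninduced counts, include no-enzyme and no-site controls, calibrate against cutting measured by Southern blot, and choose your variant from the lys1 ranking.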